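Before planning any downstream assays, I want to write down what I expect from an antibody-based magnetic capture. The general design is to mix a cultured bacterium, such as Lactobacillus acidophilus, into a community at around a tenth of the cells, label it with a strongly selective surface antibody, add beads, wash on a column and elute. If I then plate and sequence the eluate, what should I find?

I should expect strong enrichment, with other species possibly still present. For L. acidophilus caught by its S-layer antibody, they do turn up, at around 1% of the target's colony count on MRS, a medium that overlooks many gut bacteria. They probably adhere to the target cells. If I called that eluate pure, I would be treating their genes and activities as the target's.

I can improve matters by resuspending the washed, bead-bound cells in 0.25% (w/v) trypsin-EDTA for 15 minutes at 37 °C just before the column. L. acidophilus keeps its fluorescence and still gets captured. My prediction then becomes nearly pure cells from a defined mixture, and a cleaner but mixed population from faeces. In the latter, a cytometry score near 95% can accompany much poorer purity by sequencing.

For a rare, native or different target, I would first compare purity and recovery in treated and untreated halves of one sample. For cultured L. acidophilus at this abundance, I will include the incubation, examine both fractions by cytometry, and plate and 16S-sequence the eluate.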